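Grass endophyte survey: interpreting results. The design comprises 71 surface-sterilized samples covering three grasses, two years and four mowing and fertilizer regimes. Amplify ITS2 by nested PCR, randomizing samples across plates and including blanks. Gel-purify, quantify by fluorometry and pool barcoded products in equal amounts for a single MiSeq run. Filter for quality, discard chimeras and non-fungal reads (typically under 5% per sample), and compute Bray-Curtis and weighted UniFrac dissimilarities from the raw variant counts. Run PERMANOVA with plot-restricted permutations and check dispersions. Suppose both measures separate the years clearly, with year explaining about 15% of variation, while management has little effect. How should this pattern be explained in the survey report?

The signal begins as fungal DNA within surface-sterilized tissue. Extraction and nested PCR favour some taxa over others, but those biases apply to both years, and randomized plates and blanks guard against amplification batches or contamination imitating a year effect.

The next concern is read depth, because Bray-Curtis on raw counts treats unequal totals as community differences. To create this pattern, depth would have to differ substantially and consistently between years. However, pooling equal amounts of purified product erases differences in fungal load and PCR yield, and a single run removes differences between runs. Host amplicons could still consume reads unevenly, but discarding typically under 5% leaves totals nearly unchanged. The remaining depth variation should mostly be pooling scatter unrelated to year, adding some noise.

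At the distance step, ITS2 aligns poorly across distant fungi, making the UniFrac tree approximate. Bray-Curtis needs no tree and gives the same separation, so tree error is an unlikely cause. Weighted UniFrac, in turn, is normally calculated from proportions, which further argues against a depth artefact.

Provided the dispersion check shows comparable spread, the report should describe a real difference in endophyte community composition between the two years, accounting for about 15% of variation, with little detectable effect of mowing or fertilizer. Weather and annual differences in colonization are reasonable candidate explanations, although two years cannot identify the driver or establish a trend. The finding concerns relative composition and says nothing about total fungal abundance.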